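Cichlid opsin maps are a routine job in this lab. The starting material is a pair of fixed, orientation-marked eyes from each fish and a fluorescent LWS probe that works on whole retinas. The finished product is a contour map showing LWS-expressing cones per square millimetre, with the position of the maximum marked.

1. Keep one retina out of the hybridization. It will supply the densities, because the procedure can thin and distort the cone map, probably by tearing cells away.

2. Probe the other retina and inspect intact areas of every region under fluorescence and brightfield. This establishes whether LWS consistently belongs to a recognizable cone type under your rearing lights.

3. Tally that type by morphology in the reserved retina, photoreceptor side up. Use around 200 systematic random fractionator sites to aim for a coefficient of error below 0.1.

4. Convert tallies to density by dividing by frame area in mm². Where each double cone has one LWS member, score each pair once, since it represents one expressing cell.

5. Draw contours after Gaussian smoothing at the grid spacing, so that one noisy frame does not set the maximum.

6. Log regional ratios of labelled to morphological density, because the loss is poorly characterized. Values under one suggest missing or unstained cells, although shrinkage can offset them.

7. If LWS occupies only some lookalike cones, map the signal in several fish and flag densities as likely underestimates. Shape cannot distinguish those cells.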